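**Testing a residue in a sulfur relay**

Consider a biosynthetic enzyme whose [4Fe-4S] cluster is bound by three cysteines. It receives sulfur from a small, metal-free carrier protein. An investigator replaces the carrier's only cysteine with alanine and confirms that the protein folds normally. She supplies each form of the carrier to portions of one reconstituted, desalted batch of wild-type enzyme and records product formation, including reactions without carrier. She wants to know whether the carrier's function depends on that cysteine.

Compare initial rates in the ordinary way. Extra controls become necessary when a substitution removes a cluster ligand, because reconstitution may refill the damaged site and conceal the defect. Here the altered cysteine belongs to a metal-free partner, and every reaction contains the same intact cluster enzyme. The single variant is therefore an adequate test. Use equal carrier concentrations within the assay's linear range, subtract the rate without carrier, and divide the variant's corrected rate by the normal carrier's. A reproducible fall to background shows that the carrier needs its cysteine.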